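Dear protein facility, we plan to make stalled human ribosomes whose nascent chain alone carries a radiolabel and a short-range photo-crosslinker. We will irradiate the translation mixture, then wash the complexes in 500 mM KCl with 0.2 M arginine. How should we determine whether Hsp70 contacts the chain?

Identifying partners by joint recovery can confuse neighbours with targets, as when cargo in small vesicles is counted as cytosolic because both share a supernatant. After your wash, which can remove the 40S subunit, Hsp70 probably binds exposed ribosomal protein and so can masquerade as a chain partner.

That confusion requires both locations to give the same signal. Your label and crosslinker are confined to the chain, so Hsp70 bound elsewhere cannot form a radioactive covalent adduct.

Standard denaturing immunoprecipitation will therefore do. Digest the tRNA with RNase, heat in SDS, dilute into nonionic detergent and precipitate Hsp70. A UV-dependent radioactive band near the combined mass of Hsp70 and the chain demonstrates contact.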